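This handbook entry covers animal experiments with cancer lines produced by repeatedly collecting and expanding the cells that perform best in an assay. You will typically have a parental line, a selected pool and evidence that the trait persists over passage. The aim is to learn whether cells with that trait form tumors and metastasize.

1. Identify a heritable marker before injection, using DNA content and copy-number profiles of sorted peaks. Even stable pools can contain parental-like cells that produce nearly every lesion, so growth curves alone can mislead.

2. Quantify each population in the actual inoculum, because proportions drift. The DNA index is the G1 peak position divided by that of diploid human lymphocytes. Near-tetraploid G1 cells can overlap parental G2/M cells, so exclude doublets and seek their own G2/M peak at twice the signal.

3. Collect every accessible lesion unfixed, since lesions may differ. Freeze some for DNA. Mince the remainder in 0.1 M citric acid with 0.5% Tween-20, pass it through 50 µm mesh and add DAPI.

4. Compare each population's share of human tumor nuclei with its injected share. This is the decisive test of which cells grew. Omit the mouse peak, below human lymphocytes, because it dilutes the fractions.

5. Verify ancestry with another marker, as ploidy can shift.

6. Credit only recovered populations. Depleted ones might still grow alone, so purify, reassay and inject them separately to find out.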